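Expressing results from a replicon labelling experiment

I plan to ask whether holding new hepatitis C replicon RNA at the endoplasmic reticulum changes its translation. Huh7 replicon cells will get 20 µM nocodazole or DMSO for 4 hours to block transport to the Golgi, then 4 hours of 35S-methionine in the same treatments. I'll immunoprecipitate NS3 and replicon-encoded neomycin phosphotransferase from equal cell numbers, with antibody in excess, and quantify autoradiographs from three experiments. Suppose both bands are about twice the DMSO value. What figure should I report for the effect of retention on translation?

Let's list what differs between our dishes besides where the RNA sits. We load equal cell numbers, which cancels cell count but not protein synthesis per cell or methionine uptake. Could nocodazole raise labelling of everything? It would have to roughly double it to explain our bands. Losing microtubules usually leaves bulk translation similar or somewhat lower, and cells arrested in mitosis tend to translate less. Eight hours without division might make the average cell roughly 10–20% larger, which falls well short. Acid-precipitable counts from the same lysates would easily confirm this.

Next, we assume equal amounts of template. Could replicon RNA have doubled? It turns over slowly, and microtubule disruption tends to hinder replication, so that is unlikely too. Any RNA loss would make our figure an underestimate per molecule.

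Finally, could we be recovering more protein because transport is blocked? Neither product is secreted: NS3 stays on intracellular membranes and the phosphotransferase is cytosolic. With antibody in excess, recovery should cancel, and two unrelated proteins rising together points to more synthesis from their shared RNA.

So we report about a twofold increase in replicon protein synthesis per cell, or 200% of DMSO, giving each protein's ratio and spread across the three experiments. We describe it as the effect of nocodazole under the transport-blocking conditions, consistent with ER retention favouring translation. The figure covers the whole replicon pool, since the label doesn't distinguish products of new and old RNA.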